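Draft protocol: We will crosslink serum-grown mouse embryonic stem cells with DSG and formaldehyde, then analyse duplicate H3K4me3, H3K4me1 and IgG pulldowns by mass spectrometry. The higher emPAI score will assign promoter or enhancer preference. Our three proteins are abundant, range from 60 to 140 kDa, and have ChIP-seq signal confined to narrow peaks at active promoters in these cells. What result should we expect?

Comments: Sticking to beads is the obvious concern, but the IgG pulldown will reveal it.

Letting a mark stand for a location can fail when other locations give the same signature. Because recovery reflects a protein's entire footprint, Polycomb proteins spread around repressed promoters meet similarly low levels of both marks. They nearly tie, and PRC2 needs flagging because it slips onto the enhancer side.

Your proteins, however, are focused at active promoters, where H3K4me3 is plentiful and the rule works. Expect three promoter calls, and proceed as drafted.

1. Average each protein's emPAI across the duplicates.
2. Keep those at least fivefold above IgG.
3. Assign each by its higher score, which should be the H3K4me3 score.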